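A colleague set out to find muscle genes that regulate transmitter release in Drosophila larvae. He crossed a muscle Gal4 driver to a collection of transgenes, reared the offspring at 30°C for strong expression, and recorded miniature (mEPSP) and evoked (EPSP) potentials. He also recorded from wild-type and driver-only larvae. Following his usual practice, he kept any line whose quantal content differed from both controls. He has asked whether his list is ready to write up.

The list needs redoing, mainly because his two controls are different baselines. At 30°C a muscle driver alone can cut quantal size by a third or more and raise quantal content by about half, leaving the EPSP nearly normal. A transgene that removes this compensation can return quantal content to the wild-type level, and his rule would discard it. Heat can also make compensation fail when receptors are impaired, so the lines he kept may not identify homeostasis genes. He should proceed as follows.

1. Rear wild type, driver heterozygotes and experimental larvae together at each temperature, preferring 25°C if expression suffices. For RNAi, give the driver control a neutral hairpin.
2. Calculate each junction's quantal content as mean EPSP divided by mean mEPSP.
3. Compare driver with wild type to see how much the baseline is already compensating. A smaller offset can remain at 25°C.
4. Call hits against the driver control alone. Separately, compare transgene-only larvae with wild type to detect leak or insertion effects.
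5. Divide quantal size and content by the driver control's values to get m and q. When m falls, q near 1/m means full compensation, q between 1 and 1/m means partial compensation, and q at or below 1 means no additional compensation.
6. Revisit lines with driver-like miniatures but quantal content near wild type. They may have lost compensation or have lower baseline release.
7. Repeat apparent failures at 25°C, verifying expression or knockdown because cooling weakens Gal4. Before claiming a homeostatic defect, show that a comparable receptor impairment is compensated under the same conditions. Check input resistance and bouton number, which can both fall with heat.

The evidence behind this advice is narrow and does not cover RNAi or neuronal drivers. The driver's mechanism is unknown, and heat has not been fully separated from stronger expression. He should measure the offset and temperature limit in his own stocks.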